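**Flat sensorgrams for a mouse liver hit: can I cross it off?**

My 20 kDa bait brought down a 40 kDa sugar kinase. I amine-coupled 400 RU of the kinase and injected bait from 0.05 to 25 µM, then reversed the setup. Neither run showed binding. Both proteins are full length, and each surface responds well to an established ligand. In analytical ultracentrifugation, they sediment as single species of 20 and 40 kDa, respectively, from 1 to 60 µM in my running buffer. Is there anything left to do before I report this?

**Best answer**

You can cross it off after the routine checks.

A pull-down hit can fail in both orientations when it is a noncovalent homo-oligomer. The bait may catch free subunits in lysate through a surface that becomes buried in the purified assembly. For such a dimer, you would strip off one subunit with a short acid pulse, see the immobilized signal halve, and try the bait again.

Your ultracentrifugation rules that explanation out. The kinase has the mass of one chain even above your highest assay concentration, and so does the bait. There is no subunit interface to uncover, and acid would only risk damaging a working surface. Finish in the ordinary way:

1. Check that binding would have been visible. For one site, Rmax = immobilized response × analyte mass / immobilized protein mass. Yours is 400 × 20 / 40 = 200 RU, which is ample even if only part of the surface is active. Repeat the calculation for the reverse setup.

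2. Inspect the raw reference channel. Heavy sticking there can cancel a real signal on subtraction.

3. Subtract the reference and the buffer blanks, and confirm that the remaining response has no upward trend with concentration.

4. Confirm that the established ligands still bound at the end of each run. If you only injected them at the start, repeat the top analyte concentration and follow it with the positive control.

5. If these checks pass, drop the candidate. Report that no direct binding was detected up to 25 µM in either orientation, and give the buffer, surface densities, controls and solution masses.

Keep the claim to those conditions. The kinase might have stuck to the beads, arrived through a bridging protein, or carried a modification that your preparation lacks. A look at your beads-only pull-down will help with the first possibility, but none of them prevents you from reporting this negative.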